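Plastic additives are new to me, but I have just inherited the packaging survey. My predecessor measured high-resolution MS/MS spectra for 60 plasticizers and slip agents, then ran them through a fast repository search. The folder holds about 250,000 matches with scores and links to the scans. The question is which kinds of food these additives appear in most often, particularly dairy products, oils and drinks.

What did that score actually compare? The search uses an index of stripped-down spectra. Many plasticizers give a few intense, widely shared fragments, so an unrelated scan could look excellent once its other peaks are gone. Grouping this table by food might mostly count such lookalikes, and I can't inspect my way through a quarter of a million plots.

The main job, then, is to score every match again from its source scan. Broken links go on a separate list. For the rest, I'll keep full peak lists, use the same intensity scaling, and allow each peak one partner within 0.02 Da. I'll sum the paired products and divide by √(Σa² × Σb²), with those sums covering every intensity in each spectrum. Passing means exceeding 0.7 with three or more shared ions, although two-ion sodium adducts will need my own judgment.

I could lose most of the table, but only tracking each additive will tell me. Food categories come last, when I'll compare sample counts before and after and see whether they follow instrument type.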